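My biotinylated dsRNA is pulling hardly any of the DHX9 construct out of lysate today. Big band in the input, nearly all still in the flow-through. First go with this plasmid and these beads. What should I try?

With untested beads, I'd first suspect that the RNA isn't attached.

1. Check loading by running the RNA before and after bead incubation on a gel. If it isn't depleted, remove free biotin, confirm labeling or try proven streptavidin beads. If it's degraded, remake it.

2. If it loads, bait may be limiting. Try 50 pmol per 50 µL of beads with fivefold less lysate.

3. Binding conditions may be wrong. Use 100 to 150 mM salt, 0.1% NP-40 and RNase inhibitor for two hours at 4°C, without ATP, heparin or poly(I:C).

4. The construct may be faulty. Blot the eluate for endogenous DHX9 or PKR. If they bind, your beads work, so confirm both N-terminal dsRNA-binding domains are intact and consider moving the tag.

Poly(I:C) beads make a good fallback.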